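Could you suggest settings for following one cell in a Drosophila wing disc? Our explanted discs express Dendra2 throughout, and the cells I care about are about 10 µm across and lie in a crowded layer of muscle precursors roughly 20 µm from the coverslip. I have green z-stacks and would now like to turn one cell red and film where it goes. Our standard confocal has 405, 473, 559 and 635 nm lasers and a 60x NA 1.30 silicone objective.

Most people would try 405 nm light, but even at low power it also converts cells above and below the focus. Use primed conversion, in which blue and red light act together, with no extra optics. Through your NA 1.30 lens, deliver 2–4 µW of 473 nm and 1–2 mW of 635 nm simultaneously, measured at the sample. Scan a 4–5 µm circle inside the cell at about 2 µs per pixel for several seconds to a minute. Expect a zone roughly 4 µm thick. Performance in discs is uncertain, so check side views before filming.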